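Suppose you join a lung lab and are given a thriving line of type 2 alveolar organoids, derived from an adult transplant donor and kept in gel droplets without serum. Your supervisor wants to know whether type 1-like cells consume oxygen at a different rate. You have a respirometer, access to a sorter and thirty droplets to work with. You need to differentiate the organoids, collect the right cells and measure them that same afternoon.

Most of you would take away the Wnt activator and growth factors, then add a LATS inhibitor. You'd get beautiful staining. You could also get little vacuolated knots that won't release their cells unharmed, and your respirometer would be measuring the harm.

So leave everything in. Give the organoids roughly ten days to grow, then add the inhibitor on top of their complete medium for seven more, feeding as usual. Try TRULI at ten micromolar. They keep growing, and strongly AGER-positive cells appear anyway.

What does that cost you? Some cells remain type 2, so you sort for AGER, and most of those you collect are only partway to type 1. You also need patience. Untreated organoids fall apart in TrypLE within four minutes, but these can take thirty. Pipette and check every four, and stop at mostly single cells.

The case for healthier cells comes from how they look and handle, so rehearse on spare droplets. Count live AGER-positive singlets, and make sure your sorted cells respond to an uncoupler.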